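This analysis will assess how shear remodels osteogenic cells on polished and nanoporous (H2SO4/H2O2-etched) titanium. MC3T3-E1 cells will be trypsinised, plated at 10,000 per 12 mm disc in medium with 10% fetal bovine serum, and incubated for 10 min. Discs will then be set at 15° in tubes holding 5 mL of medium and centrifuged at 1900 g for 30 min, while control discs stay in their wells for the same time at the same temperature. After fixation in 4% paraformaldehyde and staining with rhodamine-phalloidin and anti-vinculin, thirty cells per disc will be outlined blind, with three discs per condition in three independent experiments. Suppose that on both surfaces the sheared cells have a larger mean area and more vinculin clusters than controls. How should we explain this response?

Reading this as remodelling requires both sets of discs to carry comparable cells. After only 10 min, most cells will be round and weakly attached, and some will barely have settled. At 1900 g, a cell with a buoyant mass of roughly 0.1 ng experiences about 2 nN, comparable to or above the strength of such early adhesion. Substantial loss is therefore likely, especially of small cells with few adhesions. Control discs keep those cells and collect late settlers for another 30 min.

This selection would raise mean area and vinculin counts on both surfaces even if no cell responded to force. Blind outlining and replication cannot correct it, because only survivors are measured.

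We will therefore count nuclei on discs fixed just before spinning, after spinning and after control incubation, and count cells recovered from the tubes. If loss is substantial, we will lengthen attachment or reduce the force until nearly all cells remain, rinsing both groups alike beforehand.

As designed, the result shows only that cells remaining after centrifugation are larger and have more vinculin clusters. Selective detachment could explain this entirely, so we cannot attribute it to shear-induced remodelling.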